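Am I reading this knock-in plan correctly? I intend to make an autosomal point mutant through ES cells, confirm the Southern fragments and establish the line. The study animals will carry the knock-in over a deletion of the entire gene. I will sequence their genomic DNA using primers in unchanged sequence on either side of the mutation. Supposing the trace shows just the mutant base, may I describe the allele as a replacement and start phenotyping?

Yes, that trace would justify both.

The usual checks can mislead when they are done in an ordinary heterozygote. A large tandem duplication can keep a normal copy on the targeted chromosome while leaving the Southern fragments correct, and its sequence is then mistaken for that of the untargeted chromosome.

Your animals have the whole gene deleted on the other chromosome. That allele cannot amplify, so everything you read comes from the knock-in chromosome. Since your primers bind sequence shared by both versions, a retained normal copy would show up in the trace. You are also sampling the established line, which covers anything that might have changed since the ES-cell stage.

Carry on in the usual way:

1. Confirm the expected 5′, 3′ and internal Southern fragments, as you already intend.

2. Cross the knock-in to the deletion line, and identify the study animals with your routine assays for each allele.

3. Extract genomic DNA from those animals and amplify across the mutation. Include wild-type DNA to show that the normal version amplifies, and a water blank to reveal contamination.

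4. Clean up the product and sequence it from both ends, with the mutation well within the readable part of each trace.

5. Inspect the chromatograms themselves. The wild-type control should have the normal base, and the study animals should have a single mutant peak with clean sequence around it.

6. Save the traces with the animal identifiers, and state in your methods that the sequence came from mice carrying the knock-in opposite the deletion.

You do not need copy-number PCR, a homozygous cross or genome sequencing to look for a retained normal copy. With the mutant-only trace you describe, record the allele as a replacement and start phenotyping.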